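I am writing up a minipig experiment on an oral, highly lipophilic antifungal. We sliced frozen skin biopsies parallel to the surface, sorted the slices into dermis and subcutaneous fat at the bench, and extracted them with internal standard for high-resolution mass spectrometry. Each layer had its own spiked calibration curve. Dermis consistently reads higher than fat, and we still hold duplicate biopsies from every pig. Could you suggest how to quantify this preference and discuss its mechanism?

Leave the mechanism until you have confirmed the preference. Thin slices may lose drug on the bench or retain it during extraction, and neither shows up in standards spiked afterward. If fat is under-measured more than dermis, the true order could be the opposite. Consistency among pigs establishes only precision.

First, separate dermis from fat by hand in the duplicate biopsies, trim the boundary, and assay each as a conventional homogenate. Work cold, and check stability in both matrices for as long as your sorting took.

Next, divide each pig's slice result by its homogenate result. Take a geometric mean and confidence interval for each layer, giving f(dermis) and f(fat). These cannot be predicted reliably for your compound, so this is the essential measurement.

Then report the corrected dermis-to-fat ratio as the raw ratio × f(fat) / f(dermis), with uncertainty from both factors. Plot the two preparations before and after adjustment to look for leftover disagreement, and say which values you scaled. Discuss biology only if a difference survives.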